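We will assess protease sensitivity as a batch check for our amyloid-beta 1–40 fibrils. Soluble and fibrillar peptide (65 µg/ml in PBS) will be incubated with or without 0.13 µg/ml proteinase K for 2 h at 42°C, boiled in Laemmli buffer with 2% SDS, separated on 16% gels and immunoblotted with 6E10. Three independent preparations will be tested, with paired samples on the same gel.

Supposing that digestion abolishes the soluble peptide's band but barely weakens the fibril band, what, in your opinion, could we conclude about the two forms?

My first thought is about what a missing band means. 6E10 recognizes roughly residues 3–8, so a cut near the N-terminus could erase the signal while leaving much of the peptide intact. Could that create a false difference between the forms? The soluble peptide would still have been cleaved, so it would still be protease-sensitive. Proteinase K also has broad specificity, and unfolded amyloid-beta offers many sites, making a single protected remnant unlikely. Epitope loss would be more troublesome if the fibril band vanished, since exposed N-termini can be trimmed from an intact core. Here that band persists, so at its usual position it indicates that even the epitope has largely survived.

I also wonder whether a saturated blot could hide fibril digestion. A 10 µl sample would contain about 650 ng of peptide, which is plenty for 6E10, so I would read "barely weakens" from an unsaturated exposure or a diluted sample. Still, saturation could hardly turn similar digestion into a strong band in one lane and nothing in the other. It affects the percentage I would quote more than the comparison. Likewise, fibrils may not dissociate completely in SDS, but each form is compared with its own undigested control, boiled in the same way. Any brief digestion as the fibrils dissolve would make them look less resistant.

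I would conclude that the fibrils are substantially more resistant to proteinase K than the soluble peptide under these conditions, as expected if assembly shields cleavage sites. The soluble sample shows that the enzyme was active at this mild 1:500 mass ratio, and agreement across three preparations would make this a reasonable batch check. I would describe the result as retention or loss of 6E10-reactive peptide, without claiming complete degradation of the soluble form, resistance to harsher digestion, or a particular fibril structure.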